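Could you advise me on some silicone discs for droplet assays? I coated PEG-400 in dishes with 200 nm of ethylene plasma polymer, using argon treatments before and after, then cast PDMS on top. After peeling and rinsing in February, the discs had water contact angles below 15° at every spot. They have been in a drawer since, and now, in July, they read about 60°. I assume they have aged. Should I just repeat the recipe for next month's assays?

Readings like these arise when a hydrophilic silicone surface slowly recovers during storage, probably because mobile siloxanes migrate to it. A drift to around 50–70° over months is expected, so your interpretation is reasonable.

Poor wetting can also come from PEG deeper than roughly 50 μm, on which the skin fails to close or survive casting. That failure shows immediately after peeling, with angles near 115°. Your fresh discs were below 15° everywhere, so the skin transferred and there is no reason to change the liquid layer.

Repeat the recipe with the same dishes, PEG preparation and plasma settings. Schedule it so that you use the discs within a week of peeling, since strong wetting lasts at least that long. Confirm that each skin looks matte and closed, then cast, cure, peel and rinse as before. Measure several spots on a spare disc that day and again on the day of the assay. If you need longer storage, measure spares weekly, because the timing of the drift is not well established.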